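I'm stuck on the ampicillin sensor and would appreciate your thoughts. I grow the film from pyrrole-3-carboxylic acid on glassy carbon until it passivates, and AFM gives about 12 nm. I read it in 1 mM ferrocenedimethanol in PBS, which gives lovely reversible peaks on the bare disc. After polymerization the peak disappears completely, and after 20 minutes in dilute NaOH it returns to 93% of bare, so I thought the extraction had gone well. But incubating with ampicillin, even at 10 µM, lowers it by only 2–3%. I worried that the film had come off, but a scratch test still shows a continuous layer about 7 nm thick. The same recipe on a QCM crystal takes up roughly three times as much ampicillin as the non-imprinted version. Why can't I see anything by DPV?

Most likely your film binds ampicillin, but ferrocenedimethanol is the wrong probe to show it. Binding only lowers the current if the extracted film still hinders the probe, and at 93% of bare yours hardly does. Complete blocking before extraction doesn't predict this, because the wash leaves the film thinner and more porous. A thin anionic film like yours is more likely to hinder ferricyanide, probably because the carboxylates repel it, because it must get closer to the electrode to react, or both.

I would work in this order:

1. Change the probe on your extracted films. Try 10 mM ferricyanide in PBS at pH 7.4, with DPV from +0.55 to −0.30 V versus Ag/AgCl, before and after 30 minutes in stirred, probe-free 10 µM ampicillin. A starting peak clearly below bare is what you want. Keep pH and ionic strength fixed. Record impedance in ferri/ferrocyanide too, since charge-transfer resistance can change while a peak barely moves.
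2. Put a non-imprinted electrode through the same NaOH treatment and incubation. The best probe can vary with the polymer, so judge it by the fractional drop and its margin over this control.
3. If ferricyanide also recovers almost fully, soften the extraction. Try 1, 2, 5 and 10 minutes in tenfold weaker NaOH, or methanol/water, though methanol can impair rebinding. Look for stable, partial recovery and choose by the rebinding response.
4. If every wash leaves it leaky, make a tighter film, for example by copolymerizing with some pyrrole. Simply growing for longer will add little once it has passivated.

Use fresh ampicillin, include a buffer-only incubation, and read promptly after a brief rinse. One measurement with ampicillin in the probe solution will tell you whether it is also washing out during the readout.

If nothing responds, check binding on carbon itself, for instance by eluting a larger coated piece for LC-MS, since the film may grow differently on the QCM crystal. Capacitance or QCM would then be your fallback readout, as neither needs a probe to be blocked.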